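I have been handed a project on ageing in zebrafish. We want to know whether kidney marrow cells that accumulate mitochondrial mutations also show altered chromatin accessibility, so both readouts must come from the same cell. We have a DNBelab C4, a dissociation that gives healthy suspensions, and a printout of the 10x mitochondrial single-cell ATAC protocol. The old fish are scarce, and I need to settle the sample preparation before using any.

I should fix whole cells in cold absolute methanol, replacing the printout's formaldehyde. On C4, formaldehyde tends to leave under a fifth of fragments mitochondrial, whereas methanol can give half or more, with better transcription start site enrichment. Crosslinks may obstruct the polymerase inside droplets, though that is unproven. Isolating nuclei would simply throw most mtDNA away.

My washed cells will get 10 minutes on ice in 1 mL of precooled methanol, a spin at 300 × g and a cold PBS wash. I will permeabilize for 10 minutes on ice in buffer containing 0.1% NP-40, without Tween-20 or digitonin, then wash three times at 400 × g before counting and tagmentation. Every spin takes 5 minutes at 4°C.

The evidence is thin and mammalian, so I will practise on young fish, with ordinary nuclei alongside and a human–mouse mixture to check leakage. Before committing the old animals, I want much deeper mtDNA coverage, similar aggregate peaks and several thousand unique nuclear fragments per cell.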